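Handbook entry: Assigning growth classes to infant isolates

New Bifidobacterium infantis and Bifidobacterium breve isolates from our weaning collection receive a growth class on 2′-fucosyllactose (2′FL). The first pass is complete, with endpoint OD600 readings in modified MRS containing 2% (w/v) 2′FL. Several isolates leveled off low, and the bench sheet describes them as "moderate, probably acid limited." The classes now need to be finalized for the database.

1. Before accepting "moderate" or "weak," test the isolate on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% 2′FL. More sugar can give fewer cells, and 2% may understate yield by nearly half. Too little sugar also lowers yield.

2. Match inoculum and medium strength throughout, so that only sugar varies. Include a known utilizer and lactose and no-sugar controls.

3. Record three biological replicates for about 72 hours, because a second growth phase may follow the first plateau.

4. Plot blank-corrected final OD against concentration, and repeat the peak independently. Evidence for the decline is limited, so each isolate needs its own curve.

5. Enter each OD with its concentration, the peak, any class change and the shortfall, 1 − (screening OD / peak OD). Screen future batches near the peak and at one other concentration, since optima may vary.

6. Withhold "acid limited." A simple acid ceiling predicts a flat yield as sugar rises. If yield falls, measure starting and final pH and residual sugar, titrate lactose alongside, and try another supplier's 2′FL, because the mechanism is unknown.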